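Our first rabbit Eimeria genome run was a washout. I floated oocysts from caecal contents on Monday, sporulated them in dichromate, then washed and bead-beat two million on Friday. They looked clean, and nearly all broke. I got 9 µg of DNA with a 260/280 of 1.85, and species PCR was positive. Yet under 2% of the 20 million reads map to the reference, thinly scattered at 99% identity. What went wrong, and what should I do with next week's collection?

Most of your DNA was probably bacterial, with some rabbit, because flotation and washing leave contaminants even when oocysts look clean. You extracted after only four days, without bleaching. Foreign DNA seems to decay over weeks in dichromate while oocysts protect their own, so waiting well beyond sporulation can greatly raise the parasite's share. Two million sporulated oocysts should hold only about 1 µg of DNA, so 9 µg is far too much. Neither the 260/280 nor a positive PCR measures the parasite's share, while the 99% identity argues against a wrong reference.

To confirm, run 100,000 unmapped reads through Kraken2 with bacteria, fungi and rabbit included, and BLAST a few dozen. Bacteria or rabbit would call for ageing and bleach, whereas abundant yeast also calls for fresh dichromate and a second float. If they hit other Eimeria, you have a species mixture and need additional references or a purer isolate.

Next week, sieve, float and sporulate in 2 to 2.5% dichromate with good aeration. Keep shaking at about 21°C until five weeks after harvest, or two to three if pressed. The best timing is uncertain for rabbit species, so extract small aliquots weekly and proceed when Eimeria nuclear copies per nanogram level off by qPCR.

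Then wash until colourless. Resuspend in fresh, plain bleach at about 2 to 5% sodium hypochlorite for 10 to 20 minutes on ice, mixing occasionally. Dilute and pellet, refloat in saturated salt, and wash three or four times in sterile water. Try a small aliquot first and count before discarding supernatants, since bleached oocysts can clump and stick to plastic. For extra cleaning, treat the intact oocysts with DNase I for 30 minutes at 37°C, then inactivate it and wash. Keep your bead-beating as it is.

Expect a few hundred nanograms, measured by Qubit, and take that drop as a good sign. Before paying for full depth, compare old and new extracts by bacterial 16S and Eimeria qPCR, or sequence a small pilot and look for well over half the reads mapping. If an early bleached aliquot passes, you can skip the wait. If it's still dirty after ageing, add a sucrose or Percoll gradient and repeat the bleach. If it's clean but scarce, use a low-input library kit.

Keep half the sporulated collection in dichromate at 4°C as insurance, and if any of the first batch remains, practise bleaching on some now and age the rest.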